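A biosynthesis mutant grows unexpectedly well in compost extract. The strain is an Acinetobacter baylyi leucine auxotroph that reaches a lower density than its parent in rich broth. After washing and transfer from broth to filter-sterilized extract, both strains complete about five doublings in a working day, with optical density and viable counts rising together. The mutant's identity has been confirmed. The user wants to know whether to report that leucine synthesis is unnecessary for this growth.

Accept the comparison and report that the deleted step was unnecessary over the growth measured. There is no need to repeat it with a leucine-limited inoculum.

Such a repeat is valuable when the missing product is a trace cofactor, such as a vitamin or quinone. Those molecules are reused, and a small pool retained through washing can support several divisions, even in a mutant that looked deficient in broth. In that case, preculture with limiting cofactor and assay with and without add-back.

Leucine, however, is consumed in bulk to build protein. Five doublings in biomass mean roughly thirty-two times as much cell material, and the free leucine inside the inoculum could provide only a tiny share of that. Breaking down existing protein cannot yield a net increase in protein-bound leucine. The rise in optical density also shows that the cells gained mass as they divided.

Calculate doublings as log2(final count/initial count), compare replicates as usual, and state the medium and duration. The reasonable reading is that the extract provides usable leucine, either free or in peptides.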